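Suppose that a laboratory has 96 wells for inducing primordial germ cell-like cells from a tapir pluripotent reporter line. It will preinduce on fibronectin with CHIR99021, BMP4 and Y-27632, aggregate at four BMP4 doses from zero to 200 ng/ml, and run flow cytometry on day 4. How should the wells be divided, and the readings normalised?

Both decisions depend on whether the group given nothing has really had nothing. Material that acquires an input during preparation can perform without more, making the baseline high and the input seem unimportant. A shortened DNA-unwinding enzyme, for example, can run without added ATP, probably because it keeps bound fuel throughout purification.

The tapir cells meet BMP4 during their own preparation, and that may be enough. A token zero well, subtracted from all the others, could therefore conceal the best condition.

After preinduction with BMP4 and a WNT agonist, white rhinoceros cells can even yield fewer germ cell-like cells as aggregate BMP4 rises. This is known from one line, and for tapir it is only a suspicion, which the titration will test. Count zero as a candidate dose, never as the negative control. Give each dose 24 wells, spread over three independent inductions. Set gates with separate undifferentiated and reporter-free samples, and neither subtract nor divide by the zero. Report each dose's positive fraction, and multiply it by live cells per aggregate to compare yields.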